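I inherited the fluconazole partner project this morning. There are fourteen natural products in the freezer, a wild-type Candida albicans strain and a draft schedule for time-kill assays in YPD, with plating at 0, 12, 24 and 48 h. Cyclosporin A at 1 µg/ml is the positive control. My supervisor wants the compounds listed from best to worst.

Ordinarily I would stop at 48 h and compare kill rates with cyclosporin A, but that rewards speed even when survivors grow back. Cyclosporin cultures themselves can look excellent on day one and be proliferating by day three, while an equally fast partner holds counts down.

So I will add a 72 h plating of washed cells from every flask, including clear ones, and sort by log₁₀(initial CFU) − log₁₀(72 h CFU). Anything below detection shares first place. I will note first-day killing separately, without letting it set the order.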